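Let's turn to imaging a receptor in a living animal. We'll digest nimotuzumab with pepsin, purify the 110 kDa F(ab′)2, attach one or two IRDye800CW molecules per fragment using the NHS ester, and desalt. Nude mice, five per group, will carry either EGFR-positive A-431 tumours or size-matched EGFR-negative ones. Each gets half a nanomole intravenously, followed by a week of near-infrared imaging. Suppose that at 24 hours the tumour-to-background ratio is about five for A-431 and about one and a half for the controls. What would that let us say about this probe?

If this result misled me, where would the fault be hiding? I'd first look at labelling, since the NHS ester could modify an amine near a binding site, and the negative tumours wouldn't reveal that. But one or two dyes spread among dozens of lysines should leave most sites intact. Damage would also tend to reduce the contrast, so it can't plausibly explain five against one and a half.

What my controls really can't see is a difference between the tumours other than EGFR. A-431 might be leakier and retain more protein passively. That would have to account for a roughly threefold higher ratio in size-matched tumours, when much of the fragment has left the blood. Some contribution is possible, but binding is far likelier given how abundant EGFR is on A-431. Blocking with excess unlabelled antibody, or using an irrelevant F(ab′)2, would confirm it.

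I'd conclude that the probe retains binding and images EGFR-rich xenografts with good contrast at 24 hours, consistent with receptor-specific uptake. I wouldn't assume the same contrast in tumours with modest expression, or in patients, whose normal tissues carry human EGFR that these mice lack.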